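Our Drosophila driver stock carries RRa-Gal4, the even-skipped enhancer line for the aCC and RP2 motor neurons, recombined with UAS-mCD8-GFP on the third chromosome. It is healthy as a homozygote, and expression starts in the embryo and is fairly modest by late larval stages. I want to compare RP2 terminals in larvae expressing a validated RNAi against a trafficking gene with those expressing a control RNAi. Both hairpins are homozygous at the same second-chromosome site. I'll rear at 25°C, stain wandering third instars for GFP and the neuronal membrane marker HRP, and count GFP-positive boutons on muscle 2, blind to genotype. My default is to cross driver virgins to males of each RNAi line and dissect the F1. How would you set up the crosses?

Let's see what the F1 would carry: one hairpin, one Gal4 and one GFP reporter. The shared insertion site matches position effects, and the control hairpin matches both the load on the RNAi machinery and the extra UAS competing for Gal4. The driver also labels aCC, but that innervates muscle 1, so GFP on muscle 2 should identify RP2.

But expression is already modest in late larvae of your stock, and outcrossing halves both driver and reporter. That could weaken the knockdown, however well validated the hairpin is, and leave the terminals faint. Antibody staining helps with faintness, so would matched, dim labeling be good enough?

The trouble is that mCD8-GFP is itself a transmembrane cargo, which has to pass through the secretory pathway and reach the terminal. Knocking down a trafficking gene could reduce its delivery. With a signal near threshold, intact boutons could then drop out of the count in just the experimental group, and blinding wouldn't help. HRP gives you an outline independent of Gal4, though it also labels the other inputs to muscle 2, so you still need enough GFP to pick out RP2. Its epitopes are trafficked too, but you would only need a visible outline.

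Can we keep both driver copies? The homozygote is healthy and the hairpins are on another chromosome, so it only costs a few generations with balancers. That seems worthwhile for a stronger label and probably better knockdown, although it won't remove the cargo problem by itself.

So I'd build, for each hairpin, a stock homozygous for the RNAi with the driver-reporter chromosome over TM6B, Tb. Cross those males to homozygous driver virgins at 25°C and dissect non-Tubby larvae, which carry one hairpin and two copies of driver and reporter. Then use GFP to identify the RP2 arbor, and count its boutons by HRP.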